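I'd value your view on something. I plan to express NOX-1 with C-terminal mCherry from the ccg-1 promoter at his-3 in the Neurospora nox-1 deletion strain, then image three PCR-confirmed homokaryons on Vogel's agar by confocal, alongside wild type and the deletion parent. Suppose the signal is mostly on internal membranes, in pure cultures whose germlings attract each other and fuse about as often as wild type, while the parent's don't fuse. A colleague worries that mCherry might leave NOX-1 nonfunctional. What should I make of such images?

What catches my eye is that the germlings fuse. Neurospora needs NOX-1 for germlings to attract each other and fuse, your deletion parent fails at it, and the tagged protein is the only NOX-1 in the transformants.

Could mCherry have inactivated it? The C-terminus carries the FAD- and NADPH-binding region, so a tag there could in principle interfere. But then your strains should behave like the parent, and instead they fuse about as often as wild type. They're homokaryons in pure culture, so no wild-type nuclei or neighbours are supplying the function. The construct must be providing enzyme that folds, meets its partners and reaches the place where it's needed. Its activity needn't be exactly normal, but it is enough for the job.

So I'd take the images as showing a functional NOX-1 fusion that lies mostly on internal membranes when expressed from ccg-1 under these conditions. Put the fusion frequencies for wild type, parent and all three transformants beside the pictures, since they answer the worry about the tag.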